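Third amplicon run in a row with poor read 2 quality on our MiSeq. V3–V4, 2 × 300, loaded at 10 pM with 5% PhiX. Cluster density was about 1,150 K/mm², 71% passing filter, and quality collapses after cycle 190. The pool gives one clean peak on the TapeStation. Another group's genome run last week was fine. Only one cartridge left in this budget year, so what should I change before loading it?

Your best bet is to load less and add more PhiX. A density of 1,150 K/mm² suits a genome but is too high for low-diversity amplicons, and read 2 suffers first because clusters grow during the paired-end turnaround. The good genome run makes an instrument fault unlikely.

For the last cartridge, I would do the following:

- Load at about 6 pM, aiming for 700 to 800 K/mm² and over 85% passing filter.
- Raise PhiX to 20% to balance the bases at each cycle.
- Requantify the pool, ideally by qPCR, using the full library length of about 600 bp. If the result differs, adjust so that you still load about 60% of the previous amount.
- Denature with freshly diluted 0.2 N NaOH.

Before loading, check the old runs in Sequencing Analysis Viewer. Crowded thumbnails and PhiX aligning well below 5% support overloading. Also look for adapter sequence in the reads, since dimers can hide on a TapeStation, and repeat a 0.8× bead cleanup if you find it. If all three runs shared a reagent lot, ask Illumina about a replacement.

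Some late decline is normal. Your existing data may be usable too: with primers still attached, truncating at 280 and 200 bases leaves roughly 15 bases of overlap on the longer amplicons. Check that those merge, and otherwise analyse read 1 alone.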